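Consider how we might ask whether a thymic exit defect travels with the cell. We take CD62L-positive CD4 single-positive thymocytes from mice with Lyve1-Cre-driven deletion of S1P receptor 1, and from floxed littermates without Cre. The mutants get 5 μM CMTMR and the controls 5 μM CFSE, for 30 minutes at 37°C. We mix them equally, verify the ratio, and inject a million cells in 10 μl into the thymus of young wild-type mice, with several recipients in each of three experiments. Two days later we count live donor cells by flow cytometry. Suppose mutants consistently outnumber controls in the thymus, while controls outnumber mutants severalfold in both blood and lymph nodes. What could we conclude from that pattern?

Let's imagine that we reported an exit defect and were wrong, despite a perfect input ratio. What could that check have missed? It cannot see what happens after injection, and dye is tied to genotype throughout.

Suppose CMTMR kills cells or fades. We would find fewer mutants in the periphery, but also fewer in the thymus, where we actually have an excess. If CFSE harms the controls, we explain the thymic excess but lose the control advantage in blood and nodes. Neither simple effect gives us opposite ratios. To fool us, CMTMR would have to leave cells alive while slowing their exit severalfold. These are ordinary labelling concentrations, and a modest bias is much more plausible than such selective immobilization. A dye swap would close that gap, but we have little reason to expect it to reverse the result.

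Could we instead be mistaking poor lymph node entry for poor thymic exit? Then mutants should accumulate in blood, yet they are scarce there too. Leakage during injection would also deliver both populations at the input ratio, diluting the difference.

Finally, we might distrust the result because Lyve1-Cre is known as a lymphatic endothelial driver. However, it also recombines in a substantial share of blood-lineage cells, so the thymocytes themselves can lack S1P receptor 1, which they need for egress. Both donor populations now share the same wild-type surroundings, so any difference arrived with them.

We can conclude that mature mutant thymocytes have a cell-intrinsic exit defect that a normal thymus does not rescue over two days. The likeliest cause is deletion of the receptor in the T lineage itself, which we could confirm in sorted cells. This does not exclude an additional endothelial contribution in the original mutant mice.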